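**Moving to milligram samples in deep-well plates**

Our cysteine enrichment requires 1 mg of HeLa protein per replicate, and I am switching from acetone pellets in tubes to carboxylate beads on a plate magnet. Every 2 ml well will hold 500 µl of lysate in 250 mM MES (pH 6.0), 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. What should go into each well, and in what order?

The customary first move is to bring the lysate to pH 7 or higher, but that sacrifices protection against stray thiol oxidation to fix a binding problem you are unlikely to have. Ethanol-induced bead capture, or SP3, typically takes up around nine-tenths of the protein or more from this buffer. Even albumin, which is quite ethanol-tolerant when folded, binds efficiently. The shared negative charge of SDS and the beads is an equally poor guide, and your alkylating agent should have little effect on yield.

Start with sonicated lysate so that DNA does not interfere. Put the unadjusted 500 µl onto 5 mg of drained beads and mix for five minutes. Follow with 500 µl of absolute ethanol and five minutes of shaking. Leave the plate on the magnet for two minutes or until clear, draw off the supernatant, and give the beads five washes in 80% ethanol before digestion.

Verify your particular plate and magnet with a few wells. Assay their supernatants against standards in the same solvent mixture, multiply by volume, and divide by 1 mg. Should losses far exceed 10–20%, investigate the blank, ethanol delivery, bead dose and shearing before touching the pH.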